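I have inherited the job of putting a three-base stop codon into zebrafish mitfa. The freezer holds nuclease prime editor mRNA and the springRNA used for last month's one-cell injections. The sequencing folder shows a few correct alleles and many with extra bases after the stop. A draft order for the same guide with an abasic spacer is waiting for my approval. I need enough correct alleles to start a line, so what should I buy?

Those extra bases may be copied scaffold, but I cannot count them as future successes. The spacer curbs that copying without detectably adding exact alleles in embryos, whatever it does in human cultures. A homology arm should give me several times more. I will order a pegRNA with scaffold, 13 nt of homology template, the reverse-complemented stop and a 10–13 nt primer-binding site, in that order. Evidence spans few loci, so I will sequence about ten embryos per guide and compare exact reads over all reads. Dividing by edited reads would flatter the spacer.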